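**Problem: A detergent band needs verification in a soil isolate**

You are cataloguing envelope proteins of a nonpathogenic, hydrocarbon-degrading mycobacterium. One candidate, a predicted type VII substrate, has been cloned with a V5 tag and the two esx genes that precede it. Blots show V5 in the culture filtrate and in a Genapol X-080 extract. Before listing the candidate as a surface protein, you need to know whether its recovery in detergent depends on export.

Most people would first mutate the conserved secretion motif and check that the filtrate band disappears. However, a protein that is no longer released can remain just as extractable as the original. If you define that remaining band as background, you could strike a real envelope protein from the catalogue. Removing the accompanying esx pair is a better starting point, because it can abolish both signals without stopping production.

1. Rebuild the plasmid without either esx gene. Check by sequencing that the promoter and the candidate's ribosome-binding site, coding region, motif and V5 tag are intact.
2. Grow the original and deletion strains in parallel. Blot whole cells, filtrate, Genapol extract and the pellet left after extraction.
3. Examine the deletion's whole-cell lane first. It must contain enough V5 to make a blank extract informative. It need not exceed the original, since blocked substrates often do not accumulate.
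4. Probe a cytosolic protein to detect lysis. Also probe a surface protein native to your isolate, which should be recovered from both strains if extraction and general export are working.
5. Approve the control only when the cells contain V5 and both filtrate and extract lack it.
6. If V5 still extracts, consider whether chromosomal esx genes are compensating, export is independent of the pair, or the detergent is acting nonspecifically. Test the construct in a mutant of the responsible secretion system.
7. Check exposure separately by immunostaining intact bacteria, because detergent may reach proteins that antibodies cannot.

Do not substitute a soluble versus insoluble split of the lysate, as that distribution can stay the same when export is blocked.

This advice has a slim, qualitative basis, so let your own blots decide. A motif mutant remains reasonable for candidates without an esx pair, or where detergent extraction has already validated it. Changing both conserved motif residues is an unproven fix.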